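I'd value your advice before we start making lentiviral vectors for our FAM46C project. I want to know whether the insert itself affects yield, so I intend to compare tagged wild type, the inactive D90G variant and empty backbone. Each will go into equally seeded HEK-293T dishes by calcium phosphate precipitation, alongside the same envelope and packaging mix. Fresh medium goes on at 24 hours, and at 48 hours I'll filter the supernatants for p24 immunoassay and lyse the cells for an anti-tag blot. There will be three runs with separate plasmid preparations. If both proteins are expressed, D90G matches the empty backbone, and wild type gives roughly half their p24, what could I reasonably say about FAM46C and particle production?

The informative detail is that D90G matches the empty backbone. It carries essentially the same insert and tag, so insert length and the burden of making another protein are poor explanations for the drop.

D90G would not control for killing caused by FAM46C's activity, which is worth a thought because FAM46C can kill myeloma cells. That sensitivity is tied to their heavy secretory load, though, and I would not expect it in HEK-293T over 48 hours. Halving p24 through death alone would mean losing roughly half the producing cells, or more if they died late. That should be obvious in the dishes and lysates you are already handling, so I would go ahead as planned.

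With comparable bands and agreement across the three runs, you could say that wild-type FAM46C expression reduces lentiviral particle production about twofold in HEK-293T cells, measured as supernatant p24. The effect requires D90, consistent with a need for the active protein. Which step of production is affected would be your next question.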